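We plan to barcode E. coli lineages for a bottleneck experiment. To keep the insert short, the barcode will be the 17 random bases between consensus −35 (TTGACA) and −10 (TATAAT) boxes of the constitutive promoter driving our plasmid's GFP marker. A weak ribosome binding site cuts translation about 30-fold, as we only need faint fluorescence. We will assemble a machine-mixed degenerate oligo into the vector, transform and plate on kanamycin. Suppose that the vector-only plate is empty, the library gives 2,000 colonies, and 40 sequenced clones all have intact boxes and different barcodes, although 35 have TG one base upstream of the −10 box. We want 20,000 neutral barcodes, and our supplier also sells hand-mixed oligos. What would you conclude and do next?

Thirty-five out of forty is the number to explain, since a particular dinucleotide should appear once in sixteen clones, or two or three times here. Could machine mixing do that? It can favour some bases, but even with T and G each at 40%, you would get only 16% TG, and the bias would run throughout the spacer. Hand mixing is therefore unlikely to help. The barcodes all differ, which excludes a few clones taking over, and the empty control argues against vector background.

So the oligos probably start out roughly random, and assembly has no obvious reason to prefer those two internal positions. Once inside a cell, however, the barcode becomes part of a promoter. TG at that position is the known extended −10 motif, which contacts sigma 70. The enrichment strongly suggests that promoter behaviour decides which transformants become colonies.

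Why would they need an extra contact when both boxes are already perfect? You selected on kanamycin, without choosing bright colonies, so more GFP offers no evident advantage. GFP toxicity is also less likely with that weak ribosome binding site. But transcription remains intense, and it can burden the cell or run onward and disrupt plasmid replication. Adding TG to a consensus promoter may hold polymerase so tightly that it escapes poorly, lowering output. My best guess is that you recovered the quieter promoters and lost most of the others. That would also fit the modest colony count.

I'm only moderately sure of that mechanism, but quite sure that these barcodes cannot be assumed neutral. Scaling up tenfold would collect more selected survivors, and fixing the TG would leave fifteen bases still able to alter transcription and fitness. Those growth differences could then masquerade as a bottleneck.

I would skip the hand-mixed order and rebuild with one fixed, moderate promoter for GFP, placing the barcode in an untranscribed position beyond a terminator. Collect comfortably more than 20,000 colonies, and sequence the pool before and after a passage at large population size to confirm that barcode frequencies hold steady.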